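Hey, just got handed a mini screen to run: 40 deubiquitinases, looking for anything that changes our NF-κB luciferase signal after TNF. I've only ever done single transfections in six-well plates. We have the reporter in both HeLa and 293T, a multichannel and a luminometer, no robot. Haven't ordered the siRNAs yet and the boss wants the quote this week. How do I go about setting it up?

Get a quote for 40 predesigned siRNA pools, arrayed in 96-well format at the smallest scale. Add non-targeting, RELA (lowers signal), CYLD (should raise it) and PLK1 (death confirms delivery) controls.

I'd use HeLa, which tolerates handling better. Before ordering, check your list in a few public HeLa RNA-seq datasets. Flag genes consistently below about 1 TPM, unless TNF induces them, since hits there are probably off-target.

In white plates, reverse transfect about 4,000 cells per well with 10 nM siRNA and 0.2 µl RNAiMAX, using master mixes and your multichannel. After 48 to 72 hours, add TNF for six hours and read.

Pilot the controls first, titrating TNF from 0.1 to 10 ng/ml to find a half-maximal dose that reveals changes either way.

Fill edge wells with PBS and run three independent repeats, with and without TNF. Normalise to viability or Renilla, then each plate's non-targeting wells. Budget for confirming hits with individual siRNAs, qPCR and 293T.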